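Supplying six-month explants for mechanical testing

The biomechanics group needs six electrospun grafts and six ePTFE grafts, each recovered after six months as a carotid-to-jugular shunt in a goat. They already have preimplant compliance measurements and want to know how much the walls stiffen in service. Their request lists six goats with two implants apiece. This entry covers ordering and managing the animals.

1. Start from twelve goats plus spares, with one graft each, randomizing material and side. Both materials can stenose the receiving vein. Without an intact opposite jugular, brain edema may end the experiment around the first month, taking both specimens with it.
2. If double implants cannot be avoided, order 6/(1 − p) goats, or nine at a provisional loss fraction p of one third. Set neurological humane endpoints and take a few animals beyond four weeks first. Reports are sparse and conflicting, so check p here.
3. Scan grafts and both neck veins weekly. Two narrowed veins require prompt veterinary assessment and closer observation, because the brain can suffer while grafts still flow.
4. Summon emergency help for head swelling, dullness, head pressing, ataxia, blindness or seizures. Welfare overrides the harvest date.
5. Section each venous anastomosis and outflow vein to distinguish hyperplasia from thrombus, and inspect the brain after early deaths.
6. Account for all implants alongside the stiffness results, since the surviving specimens are a favorable selection.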